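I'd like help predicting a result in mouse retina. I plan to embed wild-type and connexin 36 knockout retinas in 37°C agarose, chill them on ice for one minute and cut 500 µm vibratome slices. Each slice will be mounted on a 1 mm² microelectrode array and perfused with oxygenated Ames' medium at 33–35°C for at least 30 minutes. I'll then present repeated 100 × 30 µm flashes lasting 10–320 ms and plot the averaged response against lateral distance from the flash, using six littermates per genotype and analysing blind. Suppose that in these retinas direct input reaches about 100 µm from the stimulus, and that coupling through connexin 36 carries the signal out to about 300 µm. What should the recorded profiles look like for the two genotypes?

If I picture a coupled retinal neuron, it first meets agarose at body temperature, then a minute of cooling with limited oxygen. Could that close its gap junctions and make wild type resemble the knockout? The closure would have to persist through at least 30 minutes in warm, oxygenated Ames' medium. Such brief cooling lowers metabolic demand and should be readily reversible, so I expect coupling to be working when the flashes arrive.

The blade also severs some neighbours. Cells at the cut face will suffer, but a 500 µm slice retains many cell spacings of connected tissue, and the lateral path along its length remains. I might lose some amplitude, but hardly a threefold difference in reach. A centred flash also leaves about 500 µm of array on either side, enough to see both profiles end.

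I therefore expect both profiles to peak near the flash. The knockout should fall to baseline by roughly 100 µm, while wild type should have a declining shoulder extending to about 300 µm. The clearest separation should lie between 100 and 300 µm, especially with longer flashes that lift weak responses above noise. The knockout's peak may also be smaller, so I'd compare both raw and peak-normalised profiles.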